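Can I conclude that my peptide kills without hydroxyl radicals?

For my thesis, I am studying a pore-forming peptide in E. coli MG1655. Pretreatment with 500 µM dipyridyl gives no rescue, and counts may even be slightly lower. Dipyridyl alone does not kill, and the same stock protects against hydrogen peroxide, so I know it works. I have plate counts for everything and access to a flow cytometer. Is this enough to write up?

**Best answer:** Not yet, because neither control tells you what happens when peptide and chelator meet. Dipyridyl can be safe alone and protect against another stress, yet increase radical signal, DNA breaks and killing with a membrane-active compound. Support for this is limited, and it can reduce killing by colistin, so find out what it does with your peptide.

Cross peptide or solvent with 0, 250 and 500 µM dipyridyl in three or more independent cultures. Plate each sample and measure hydroxyphenyl fluorescein on your cytometer, including tubes without dye. At each dose, express killing as log10(count without peptide / count with peptide).

The crucial result is whether co-treated cells get dimmer. If they do not, your test is inconclusive, and any extra death points to a chelator interaction. If they return to baseline and still die, radicals probably are not needed. If they dim and survive better, radicals may play a part.

Whichever you see, repeat both readouts anaerobically without chelator, using anaerobic starters and purged medium in which an obligate aerobe cannot grow. If killing holds up, you can report that it does not require reactive oxygen.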